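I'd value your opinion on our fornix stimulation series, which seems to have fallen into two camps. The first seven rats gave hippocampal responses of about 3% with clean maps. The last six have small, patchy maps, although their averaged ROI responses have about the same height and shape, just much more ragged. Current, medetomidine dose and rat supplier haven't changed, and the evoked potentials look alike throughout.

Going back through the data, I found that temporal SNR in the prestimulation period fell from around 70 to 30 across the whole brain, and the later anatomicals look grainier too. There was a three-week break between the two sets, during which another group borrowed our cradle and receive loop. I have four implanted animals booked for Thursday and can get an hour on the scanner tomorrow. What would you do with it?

I'd spend the hour testing the receive chain with a phantom. Unchanged response size with grainier anatomicals points to lost hardware sensitivity, most likely a damaged loop or cable, and that alone explains the patchy maps.

Beforehand, compare old and new scan headers for coil selection, bandwidth, voxel size and reference power. Then try this:

- Spend 15 minutes inspecting the loop, reseating connectors and checking tune and match under load. Confirm that the loop is selected and its preamplifier powered. If images are no longer brightest beside it, you may be receiving through the volume coil.
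- Take 20 minutes to measure SNR and run your usual EPI, gently flexing the cable during a repeat. Signal jumps suggest a broken conductor or solder joint.
- Use 15 minutes to repeat with a similar, working loop. If SNR roughly doubles, yours needs repair.
- If both are poor, try another preamplifier and acquire noise scans with the stimulator and pumps on and off to look for interference.

Go ahead on Thursday if either coil performs well, checking that the cradle still holds it close to the head and that the first rat's temporal SNR is near 70. Otherwise, postpone, since compensating would take about five times as much averaging. Your last six rats remain useful for amplitudes from anatomically defined ROIs.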